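Anyone extracting DNA from dried blood would expect overnight lysis to release more. In hot guanidine thiocyanate, human DNA recovery does improve, but scarce malaria parasite DNA can become undetectable, for unknown reasons. An hour or two works better. Extra processing time can thus cost the very product that you want.

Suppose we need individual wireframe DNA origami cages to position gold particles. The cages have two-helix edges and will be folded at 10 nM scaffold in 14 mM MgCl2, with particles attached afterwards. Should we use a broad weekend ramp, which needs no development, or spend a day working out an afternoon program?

The weekend ramp, like overnight lysis, treats added time as harmless, though the chemistry is unrelated. Here the loss would be single cages joining into clusters that spoil the gold arrangement.

Work out the afternoon program. Even complex multilayer origami can fold within a narrow window in 1–4 hours, and further warmth mainly adds multimers, probably through association of finished objects. For wireframes this is a suspicion, so test it.

1. Denature at 67 °C and record light scattering through 1 °C cooling steps of 30 minutes each.
2. Mark the steps with large rises, and time their plateaus.
3. Program 15 minutes at 67 °C, those dwells only, and rapid cooling to 4 °C.
4. Compare with the weekend ramp by gel and imaging. Adopt the short program if it gives complete cages with fewer slow bands.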